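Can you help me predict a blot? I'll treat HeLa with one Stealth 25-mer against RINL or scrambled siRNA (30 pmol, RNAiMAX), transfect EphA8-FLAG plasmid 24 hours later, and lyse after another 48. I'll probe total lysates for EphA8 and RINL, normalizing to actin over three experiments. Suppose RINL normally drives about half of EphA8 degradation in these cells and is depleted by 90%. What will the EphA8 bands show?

A receptor's steady-state level is its synthesis rate divided by its degradation rate constant. Removing 90% of a pathway responsible for half of turnover leaves about 55% of the original rate, assuming activity tracks RINL abundance. A single siRNA could hit other transcripts, but it would have to appreciably alter EphA8 synthesis or turnover to upset this prediction, and nothing here suggests that.

Expect stronger EphA8 bands at the usual size after knockdown, roughly 1.8 times the scrambled control when normalized to actin, or somewhat less if the receptor hasn't reached steady state by 48 hours. RINL should fall to about a tenth of control, with actin unchanged.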